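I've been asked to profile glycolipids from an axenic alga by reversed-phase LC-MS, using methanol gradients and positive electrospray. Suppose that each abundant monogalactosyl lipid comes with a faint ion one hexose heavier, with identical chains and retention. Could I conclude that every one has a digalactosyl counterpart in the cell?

Bacterial lipids would be most people's first worry, but the culture is axenic.

I'm more struck that I'd see these delicate molecules only after energetic treatment, which can modify them and inflate the inventory. I remember that a kinase meant to phosphorylate a peptide fused to 14-3-3 probably can hit the linker too, which crystallographers may mistake for the intended motif. My source might similarly decorate the abundant lipids, and I'd report counterparts that don't exist.

Electrospray apparently adds rhamnose to mono-rhamnolipids, producing weak, coeluting di-rhamnolipid ions, so heavier doesn't guarantee parent. For galactolipids that's just a suspicion. I'll inject a pure monogalactosyl standard at comparable concentration to look for hexose gain, and confirm that my gradient separates it from a chain-matched digalactosyl standard. I'll count counterparts that have their own peaks, and mark faint, exactly coeluting ones as suspected artifacts.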